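A contribution excluded from a model tends to reappear under another name. In imaging a fluorescent tumour marker, reflected lamp light can make the background climb with wavelength. A fit that prohibits this diverts the light into its residuals and marker estimates, probably making weak signals too small.

In MRI of brain perfusion, the excluded contribution is signal from the fluid bathing the cortex. It reappears mostly in grey matter, making flow too large. The direction of the error thus depends on the system.

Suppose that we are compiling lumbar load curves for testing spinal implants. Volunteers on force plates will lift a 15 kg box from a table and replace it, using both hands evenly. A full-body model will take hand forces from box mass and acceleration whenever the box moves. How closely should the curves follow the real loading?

This model also excludes something, namely the table's support while weight is being transferred. That reappears as load on the spine, so the implants could be tested against exaggerated, mistimed peaks.

In the middle half of handling, expect good agreement with a simulation that uses measured hand forces, though that too only estimates the real loading. In the first and last quarters, peaks may be up to about 25% too large and shifted towards pickup or placement. This isn't found consistently across laboratories, so check before adopting the curves. The maximum vertical pelvis residual, the artificial force required for balance, should remain under 5% of peak net external force. A whole-phase average can pass while this fails. Validate both transfer peaks with instrumented handles, and label them provisional until then.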